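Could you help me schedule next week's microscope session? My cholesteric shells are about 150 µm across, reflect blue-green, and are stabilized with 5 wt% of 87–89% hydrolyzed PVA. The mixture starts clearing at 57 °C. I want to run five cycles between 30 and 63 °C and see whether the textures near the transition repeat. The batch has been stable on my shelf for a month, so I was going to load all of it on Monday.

Make a new batch first. Shelf stability says little about returning from the isotropic phase, when shells with your PVA can burst in seconds. You could lose everything in cycle one.

1. On Monday, dissolve 98% hydrolyzed PVA (13–23 kg/mol) to 5 wt% at 90–95 °C. Once cool, use it for both the inner and outer phases.
2. After annealing below clearing, put an aliquot through all five cycles, nearing 57 °C at roughly 0.3 K/min. Record every cooling from its start and tally the survivors. The evidence is qualitative, comes from one mixture family, and does not establish repeated cycling.
3. Load the rest only if the tally holds up.

The new grade changes what you will see. Expect at most a few focal conic domains, on the thin side, during the first heating. Later cycles will begin from a persistent fan texture, so analyze them separately.

Save your old batch for watching the anchoring switch, around 55.5 °C, and keep it below 57 °C.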